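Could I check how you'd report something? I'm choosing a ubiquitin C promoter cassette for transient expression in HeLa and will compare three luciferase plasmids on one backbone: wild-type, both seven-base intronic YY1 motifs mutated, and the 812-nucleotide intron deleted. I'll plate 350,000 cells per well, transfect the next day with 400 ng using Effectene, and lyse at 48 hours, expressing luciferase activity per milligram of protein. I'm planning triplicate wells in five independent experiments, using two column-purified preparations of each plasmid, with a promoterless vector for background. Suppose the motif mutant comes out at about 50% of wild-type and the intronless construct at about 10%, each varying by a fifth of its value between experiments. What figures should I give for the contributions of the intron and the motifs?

The signal begins with delivered DNA, and normalizing to protein does not correct for uptake. However, delivery would have to differ consistently by twofold or tenfold to explain these results. That is unlikely with one backbone, two preparations and five experiments. Equal mass supplies roughly 15% more copies of the shorter plasmid, assuming a 6–7 kb parent, which slightly understates the intron's effect.

The transcript must then be spliced, exported and translated. Either alteration could affect these steps, so the figures describe overall expression and cannot be assigned specifically to transcription or YY1 binding. For choosing a cassette, overall expression is what matters. All three constructs make the same luciferase, so its turnover and recovery should match.

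After background subtraction, report the motif mutant as 50 ± 10% and the intronless construct as 10 ± 2% of wild-type (mean ± SD, five experiments). The intron thus raises expression about tenfold, and intact motifs contribute about twofold within it, with the mutated intron still giving about fivefold over none. The 90% and 50% losses should not be added, because deletion also removes the motifs. The wild-type cassette is the best choice for high expression.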